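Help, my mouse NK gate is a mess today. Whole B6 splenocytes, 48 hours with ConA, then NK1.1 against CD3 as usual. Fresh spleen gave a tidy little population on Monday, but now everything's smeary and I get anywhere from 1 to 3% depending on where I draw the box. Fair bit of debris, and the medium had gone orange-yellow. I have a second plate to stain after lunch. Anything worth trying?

My best bet is dead and dying cells binding antibody nonspecifically, given the debris and tired medium. ConA also produces clumps and autofluorescent T blasts, so Monday's gates won't fit.

For the second plate, pipette gently to disperse the clumps, wash twice in cold PBS with 2 mM EDTA, and filter. Stain with a fixable viability dye in protein-free PBS for 20 minutes, wash, then block with anti-CD16/32 for 10 minutes before adding antibodies on ice. DAPI just before acquisition also works on unfixed cells. If clumps persist, wash with 0.1 M methyl alpha-D-mannopyranoside to release bound ConA, which can also capture antibodies.

Gate on live singlets, keeping scatter wide enough for blasts, then CD3-negative, NK1.1-positive cells. Add NKp46 if you have it, since double positives are easier to box. Set the boundary using cultured cells stained with everything except NK1.1, and aim for 1,000 NK events.

Before lunch, backgate this morning's smear. Low forward scatter suggests dying cells, while high scatter suggests blasts or doublets. If the cleaned-up population is still small, that's plausible, because T cells outgrow NK cells here. Counting beads will separate dilution from loss.

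If most cells are dead, repeat at 1 to 2 million cells/ml with about 2 µg/ml ConA, and feed or harvest at 24 hours.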